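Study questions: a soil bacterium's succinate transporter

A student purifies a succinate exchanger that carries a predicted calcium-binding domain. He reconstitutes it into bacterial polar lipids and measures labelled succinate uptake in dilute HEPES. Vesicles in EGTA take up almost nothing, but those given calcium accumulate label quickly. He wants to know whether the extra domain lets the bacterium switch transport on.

**1. Why does this result leave his question open?**

He has changed the lipids' surroundings along with the protein's. Bacterial polar lipids include anionic species, and removing their divalent counter-ions in low salt can silence transport, probably by destabilising the vesicles. Calcium would reverse this without any sensor.

**2. How should he repeat the measurement?**

He should form vesicles with 5 mM EGTA and about 3 mM MgCl₂, then hold free magnesium near 1.5 mM with and without calcium, including during gel filtration and washing. EDTA must be absent because it binds magnesium strongly. Matching both magnesium and pH leaves calcium as the variable.

**3. What would demonstrate regulation through the domain?**

With magnesium present, calcium must stimulate the wild type but neither a domain-deleted construct nor a folded binding-site alanine mutant. Similar stimulation of the deletion points away from the domain. If the deletion is inactive without calcium, he should titrate magnesium until uptake plateaus. That check matters because the evidence for this approach comes from a single mitochondrial carrier.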